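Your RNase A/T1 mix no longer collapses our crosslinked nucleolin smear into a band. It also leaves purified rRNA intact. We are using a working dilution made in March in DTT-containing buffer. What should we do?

Discard the March dilution and make a fresh one from concentrated stock, without DTT. RNases A and T1 both rely on disulfide bonds for stability, so prolonged storage in reducing buffer has very likely inactivated them. The intact rRNA shows that the digestion is failing, so there is no reason to change your crosslinking or IP.

1. Dilute the stock in cold PBS or 10 mM Tris, pH 7.5, on the day of use. Use low-binding tubes, since dilute enzyme is also lost on plastic.
2. Test it before using more sample. Incubate 1 µg of rRNA with the fresh dilution, the old dilution or buffer alone for 15 minutes at 37 °C, then run a gel. The fresh mix should eliminate the rRNA bands.
3. If it passes, repeat the nucleolin digest at your usual concentration and at fivefold higher and lower. The strongest digest should collapse the smear to a band at or slightly above nucleolin's usual position of 100 to 110 kDa. If you had been adding more enzyme as the old dilution faded, center this series on your original dose.
4. If the fresh dilution also fails, test the stock on rRNA in plain Tris and in your digestion buffer. Activity only in Tris means the buffer is interfering, so remake it and check for SDS, high DTT or RNase inhibitor. No activity in either means you need a new stock.

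Don't try to rescue the old tube by adding more, because any remaining activity will be unpredictable. Store the concentrate as the supplier directs, usually at −20 °C in glycerol. Brief exposure to around 1 mM DTT during a digest is generally tolerated, so you probably needn't remove it from your lysis buffer.

Check any other experiments that used this dilution, too. They may have been underdigested, and any interaction scored as RNase-resistant should be retested.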